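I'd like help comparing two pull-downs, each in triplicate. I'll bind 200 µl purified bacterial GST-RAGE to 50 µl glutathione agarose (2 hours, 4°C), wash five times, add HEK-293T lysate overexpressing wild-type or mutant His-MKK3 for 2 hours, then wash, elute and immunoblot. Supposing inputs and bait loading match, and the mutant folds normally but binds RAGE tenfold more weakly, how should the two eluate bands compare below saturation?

I start from the fact that, below saturation, the amount of MKK3 captured is roughly proportional to the available bait concentration divided by the dissociation constant. With equal inputs, equal bait and a normally folded mutant, tenfold weaker binding should leave about a tenth as much mutant on the beads at the end of the incubation.

I do wonder whether MKK3 could stick to GST or the agarose itself. That would add a similar background to both lanes and compress the difference. If the specific signals were 100 and 10, a background of 5 would reduce the ratio to sevenfold. Background would have to rival the specific wild-type signal to bring it down to about twofold. I have no reason to expect that much sticking from a soluble, folded kinase on washed beads, and a GST-only lane for each lysate would show how much there is.

I also think about the washes after the lysate step, since they take the system out of equilibrium. If the mutant binds more weakly because it dissociates faster, it will lose proportionally more during washing. That could push the difference well beyond tenfold, but it would preserve the direction. The five earlier washes happen before MKK3 is added, so they cannot favour either form.

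I therefore expect the mutant His-MKK3 eluate band to be clearly fainter than wild type across the triplicates, at roughly one tenth the intensity when the blot is in its linear range. It may be fainter still if it washes off quickly, so I would read the result as weaker binding to RAGE without treating the band ratio as an exact ratio of affinities.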